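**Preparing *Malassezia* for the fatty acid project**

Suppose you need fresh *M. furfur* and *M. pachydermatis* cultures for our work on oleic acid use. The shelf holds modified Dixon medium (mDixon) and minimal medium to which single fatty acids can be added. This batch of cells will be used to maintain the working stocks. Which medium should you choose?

1. Choose mDixon, because it supplies the lipids needed for routine propagation.
2. Skip starvation and special carriers. Carrier choice matters when lipid-starved cells are tested on single fatty acids in minimal medium, where Brij-58 can make usable acids look unusable and 1% Tergitol NP-40 is the starting choice. Maintaining stocks involves no such test.
3. Transfer a well-isolated colony and incubate as usual, checking purity because later experiments will start from this culture.
4. If growth is healthy and pure, keep passaging on mDixon without Tergitol.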